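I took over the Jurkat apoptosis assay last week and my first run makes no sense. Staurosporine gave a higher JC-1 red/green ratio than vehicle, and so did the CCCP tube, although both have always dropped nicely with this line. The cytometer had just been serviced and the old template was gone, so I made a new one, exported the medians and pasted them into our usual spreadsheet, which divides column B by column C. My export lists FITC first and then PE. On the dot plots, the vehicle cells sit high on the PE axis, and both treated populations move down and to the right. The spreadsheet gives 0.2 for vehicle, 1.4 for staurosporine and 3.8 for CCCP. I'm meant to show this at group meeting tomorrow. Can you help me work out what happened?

Your ratio is almost certainly upside down. With FITC in column B and PE in C, the spreadsheet calculates green/red, whereas the old template presumably exported PE first. Your plots show the expected depolarization, with treated cells losing red and gaining green.

1. Check the column headers and one tube's medians against the cytometer statistics.
2. Recalculate as PE divided by FITC. You should get about 5.0 for vehicle, 0.71 for staurosporine and 0.26 for CCCP, putting the treatments at roughly 14% and 5% of vehicle.
3. Label the spreadsheet columns by channel and save a matching export template.

You shouldn't need to rerun anything for tomorrow. Show the dot plots beside the corrected values as percent of vehicle, since the service and new settings may have shifted the absolute ratios.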